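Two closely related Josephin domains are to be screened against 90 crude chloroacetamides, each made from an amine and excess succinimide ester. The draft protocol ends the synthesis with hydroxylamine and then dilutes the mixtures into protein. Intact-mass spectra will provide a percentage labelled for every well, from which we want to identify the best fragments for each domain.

Labelling equals adduct intensity divided by total protein intensity, so it becomes meaningless as that total approaches noise. Without purification, hydroxylamine reaches the protein, and it can erase one target's signal while sparing a homologue's. Therefore, first compare each domain's absolute signal with and without hydroxylamine under full assay conditions. If it drops, screen unquenched. That leaves reactive ester, so reagent-only wells must show mostly unmodified protein, with little at +76 Da. Otherwise, use less ester or purify. Since crude mixtures can label nonspecifically, reject multiple labelling and confirm hits with purified compounds.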